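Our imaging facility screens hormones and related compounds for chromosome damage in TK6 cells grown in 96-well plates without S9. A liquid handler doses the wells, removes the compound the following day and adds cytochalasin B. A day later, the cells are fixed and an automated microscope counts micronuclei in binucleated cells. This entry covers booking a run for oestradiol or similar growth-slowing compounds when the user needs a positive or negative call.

Book an additional plate for 48 hours of exposure followed by 23 hours of recovery. One day with oestradiol can give a false negative even at cytotoxic concentrations, and imaging more cells cannot reveal micronuclei that have not formed.

1. Program washouts at 4, 23 and 48 hours on separate plates, each with controls. The earliest catches compounds that act best in brief, high doses.
2. After washing, dispense cytochalasin B to 4.5 µg/mL, and fix at 27, 46 and 71 hours respectively. Do not simply delay fixation, because recovery does not replace contact with the compound.
3. Count companion wells without cytochalasin B, and aim each plate's top concentration at half the control population doublings. Toxicity can change greatly with duration.
4. Keep wells below one million cells/mL and log dilutions, since the last plate can overgrow.
5. Release a negative call only when all three plates are valid and negative. Support for 48 hours is limited to oestradiol, so compare the plates to learn whether duration matters for other compounds.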